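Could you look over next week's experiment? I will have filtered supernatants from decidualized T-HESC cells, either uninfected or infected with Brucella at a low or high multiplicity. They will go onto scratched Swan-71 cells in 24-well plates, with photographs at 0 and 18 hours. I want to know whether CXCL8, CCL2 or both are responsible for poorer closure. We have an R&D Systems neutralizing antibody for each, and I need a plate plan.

Build the plate around both antibodies together at 0.5 µg/mL each. That combination restores closure in your system. Doubling it abolishes the rescue and slows control cells, so a stronger block would wrongly clear both chemokines.

Give each of your three supernatants these conditions:

1. Leave one set of wells without antibody.
2. Add the pair at 0.5 µg/mL each.
3. Add each antibody alone at 0.5 and at 1 µg/mL.
4. Add isotype controls matched to each total antibody concentration.

Let the mixtures stand for 1 hour before applying them, and leave them on for all 18 hours.

Expect the single antibodies to be harder to interpret. At 0.5 µg/mL, one alone can fail although the pair works. At 1 µg/mL, one alone can rescue your high-multiplicity medium, but it also slows the control. Treated and control wells could then look alike partly because the control has dropped.

For that reason, call a condition rescued only when it returns toward closure in the uninfected supernatant without antibody.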